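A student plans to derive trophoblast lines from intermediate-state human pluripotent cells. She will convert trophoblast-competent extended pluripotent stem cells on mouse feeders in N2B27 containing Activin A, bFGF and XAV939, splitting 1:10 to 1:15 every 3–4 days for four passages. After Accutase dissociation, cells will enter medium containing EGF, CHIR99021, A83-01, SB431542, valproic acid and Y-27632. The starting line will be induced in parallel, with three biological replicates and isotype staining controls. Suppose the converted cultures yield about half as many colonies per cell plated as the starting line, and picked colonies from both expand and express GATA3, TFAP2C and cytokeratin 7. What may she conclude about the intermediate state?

If I imagine her conclusion turning out wrong despite clean controls, I first suspect the identity of the cells that founded the colonies. Isotype staining and a parallel induction cannot reveal whether unconverted extended pluripotent cells survived and supplied all the trophoblast.

How many would that take? If they formed colonies at their original efficiency, they would have to make up about half of the converted culture. Four splits amount to roughly a 10,000- to 50,000-fold dilution, so cells that merely lingered would be essentially gone. Splitting would not remove cells that kept pace, but those would have to maintain their old state for about two weeks without their maintenance factors, in Activin, FGF and a Wnt inhibitor. I can imagine a small resistant fraction, but hardly half the culture. Carryover would be a serious explanation for a hundredfold drop in yield, and it is a poor one for a twofold drop.

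I also wonder whether the colonies are really trophoblast, since amnion-like cells can express GATA3, TFAP2C and cytokeratin 7. Sustained expansion in this established trophoblast stem cell medium, alongside similar colonies from a competent parent line, makes trophoblast the likelier identity. Before calling them bona fide stem cell lines, I would check ELF5 promoter demethylation or C19MC expression, and differentiation into hCG-secreting syncytia and HLA-G-positive extravillous cells.

I think she may conclude that the converted cells retain the capacity to yield expandable trophoblast-like lines, at about half the starting line's colony-forming efficiency under this protocol. Residual starting cells are unlikely to explain that result. I would not translate it into half the developmental potential, because survival and attachment after dissociation also affect colony counts.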